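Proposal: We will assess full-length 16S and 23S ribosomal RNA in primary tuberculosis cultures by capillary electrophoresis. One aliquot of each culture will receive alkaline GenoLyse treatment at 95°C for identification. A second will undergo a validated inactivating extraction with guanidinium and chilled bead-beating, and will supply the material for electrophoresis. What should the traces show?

Review: A separate, gentler extraction always makes me ask whether the first would have served, since assays can often read whatever small part withstands processing. For Illumina DNA Prep it can. Precipitated, bead-cleaned GenoLyse extracts perform much like CTAB extracts despite the denaturing step, for unknown reasons. Even that is specific to the reagent, as Xpert buffer fails at high yield, a failure that PCR detects.

Such a rescue requires the feature being measured to survive or re-form. Your feature is the unbroken length of an RNA molecule. Hot alkali cuts the RNA backbone, and no clean-up rejoins it, so the lysate cannot answer your question.

Keep the second extraction as written. Well-handled RNA from growing cultures should give two distinct ribosomal peaks, with the 16S running ahead of the 23S.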